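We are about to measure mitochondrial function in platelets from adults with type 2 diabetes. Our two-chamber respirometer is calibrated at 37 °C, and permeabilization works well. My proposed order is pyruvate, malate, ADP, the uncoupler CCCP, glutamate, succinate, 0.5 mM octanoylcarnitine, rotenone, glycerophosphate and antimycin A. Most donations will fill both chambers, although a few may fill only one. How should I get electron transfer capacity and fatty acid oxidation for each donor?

The essential change is to move octanoylcarnitine into a separate run. At 0.5 mM it can depress uncoupled platelet respiration on NADH-linked substrates, so the plateau with the most fuels may underestimate capacity.

1. Use chamber A for electron transfer capacity, E. Follow your order through succinate, titrate CCCP again because new substrates can shift its optimum, and read the plateau. Subtract the antimycin-resistant rate obtained at the end.

2. Use chamber B for fatty acid oxidation while it is still coupled. Record flux with ADP and 0.1 mM malate, then give octanoylcarnitine and cytochrome c, in that order. Subtract the first flux from the flux after cytochrome c. This early addition is usable in blood cells. Add the remaining pyruvate, malate, glutamate and succinate to obtain ADP-stimulated capacity, P, and then uncouple. Call that rate maximal only if it matches A on otherwise identical substrates.

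3. Bring both chambers to an uncoupled state with succinate, rotenone and glycerophosphate before giving antimycin. Platelets may need extra CCCP after glycerophosphate, so check the dose if the rates differ. Matching rates cannot rule out NADH pathway inhibition, which rotenone hides.

4. Calculate (E − P)/E from corrected rates. Roughly 0.2 is a loose guide for healthy platelets, with wide variation. If E is clearly below P, look for inhibition, drift or a wrong CCCP dose.

5. For small donations, choose your priority. If it is E, read it before any octanoylcarnitine and forgo fat oxidation. To get both, first validate early addition in a few paired runs.

6. Before recruitment, compare octanoylcarnitine with vehicle at the uncoupled plateau, since the inhibition rests on representative traces and its size and mechanism are unknown. Calculate the loss as 1 − (flux after/flux before), using antimycin-corrected readings near the injection. A drop alone is no evidence that a donor has defective fat oxidation.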